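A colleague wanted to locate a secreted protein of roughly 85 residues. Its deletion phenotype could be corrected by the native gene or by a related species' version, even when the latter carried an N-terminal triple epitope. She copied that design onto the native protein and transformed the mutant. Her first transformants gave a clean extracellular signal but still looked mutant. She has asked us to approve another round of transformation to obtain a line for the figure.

Most people would screen more transformants, hoping for better expression. That helps only if the fusion is active, which nothing here establishes. Interchangeable proteins can differ completely in whether they accept the same insertion, and an inactive protein can be exported normally.

She should first take the fraction p of untagged transformants that rescue and calculate ln(0.05)/ln(1 − p), rounding up. That many lines gives an equally active fusion a 95% chance of rescuing at least once. If p is one half, five suffice. If that many already secrete full-length protein without measurable rescue, I recommend redesigning.

The next round should compare a shorter epitope and a different insertion site, scored quantitatively beside wild type, mutant and untagged complement. These could fail too, so she should preserve the working tagged ortholog. It can supply the figure, explicitly labeled as a surrogate. She should then corroborate its location with a fractionation blot of the untagged native protein, controlled for compartment identity and cell breakage.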